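When you make mouse tumor cells present a human T-cell epitope through a human–mouse hybrid MHC molecule, standard single-chain trimer designs can fail completely. A trimer tethers peptide, β2-microglobulin (β2m) and heavy chain together. With the HLA-A2/H-2Kb hybrid and an NY-ESO-1 epitope in B16 melanoma, trimers built with mouse β2m and either usual groove modification, Y84A or a disulfide trap, draw no response from T cells that readily kill peptide-pulsed targets. A trimer with human β2m, native Y84 and an H74L substitution triggers specific killing and cytokine release. Borrowing a standard design can therefore make a good T-cell receptor (TCR) look inactive. The cause is unknown: mouse β2m or the groove modifications may disturb the complex, or the failing constructs may simply be poorly expressed.

1. Adopt the working design as a whole, since which features matter isn't established. From the N-terminus, join the human β2m leader, the epitope, a 15-residue glycine-serine linker without cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain.

2. For the heavy chain, join HLA-A2 α1 and α2 to H-2Kb α3, which engages mouse CD8. Keep tyrosine 84 and introduce H74L (mature numbering).

3. Confirm surface expression by staining for human β2m. Staining alone does not establish that a TCR can recognize the complex.

4. Include a matched trimer carrying an irrelevant epitope. If you are comparing receptors, also include a nearly nonbinding TCR, because even poor receptors can respond somewhat to the working trimer, more on MC38 colon cancer cells than on B16.

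5. Before blaming a TCR for a negative result, compare the same T cells on your trimer cells and on peptide-pulsed cells expressing the untethered hybrid heavy chain, pretreating both targets with IFN-γ. In B16, pulsing with 10 µM NY-ESO-1 peptide (the C9A variant, which avoids unwanted disulfides) works at two T cells per target. Specific killing of only the pulsed cells points to the construct.

The working design is recognized on both B16 and MC38 cells. In HLA-A2/H-2Kb transgenic mice, B16 tumors carrying it grow normally without preconditioning and are controlled by transferred T cells bearing an affinity-optimized TCR. Whether the failure or the success extends to other epitopes, unrelated TCRs or nonhybrid trimers isn't established, so confirm recognition for each new construct. Peptide-pulsed targets and human melanoma cells that naturally present the epitope need no trimer, and no trimer tests natural antigen processing. For this hybrid, start by default with the human leader, human β2m, native Y84 and H74L.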